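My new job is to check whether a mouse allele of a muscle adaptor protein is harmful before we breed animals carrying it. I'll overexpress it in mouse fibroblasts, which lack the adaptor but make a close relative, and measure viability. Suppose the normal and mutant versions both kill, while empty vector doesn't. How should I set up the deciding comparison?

I can't call the allele harmless against a toxic control. In human HeLa cells, wild-type JIP3 toxicity depends on a paralog and masks a harmful variant. That is only a risk in my fibroblasts, so I'll test it.

I'll run vector, normal and mutant with control or paralog siRNA, normalize to vector within each siRNA, and blot for knockdown and matched expression. If only the mutant stays toxic with two separate siRNAs, I'll report support for a toxic gain of function. If both respond alike or vector cells sicken, I'll switch to inducible expression.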